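How can an effect be reproducible, absent from the control, and still nonspecific?

Take yeast with faulty lipid synthesis. The membrane-binding protein α-synuclein clusters in these cells, while soluble fluorescent protein doesn't. But give that fluorescent protein a membrane anchor and it clusters too, because the cells mishandle membrane cargo generally.

Or take cultured mast cells, which seem to carry other blood lineages' markers when compared with a tube lacking those antibodies. Irrelevant antibodies stain them as well. Neither original control puts comparable material in the same place.

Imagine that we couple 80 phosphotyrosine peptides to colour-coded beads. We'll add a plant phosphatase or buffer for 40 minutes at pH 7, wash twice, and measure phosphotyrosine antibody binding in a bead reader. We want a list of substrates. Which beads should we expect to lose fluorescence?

Once again, only one sample receives the material, so effects of occupying a surface will look specific. The bead is our membrane or mast cell, and the phosphatase is what might lodge there. Expect substrates to dim, but suspect that other beads may too, inflating the list.

On slides, a weaker antibody signal doesn't demonstrate phosphate removal. Inactive enzyme can even score more hits, although evidence is scant and the cause is unknown. For beads, we have to check. Add an equal concentration of catalytic mutant to a third sample. Unlike an irrelevant antibody, it may recognize true targets, so don't discard shared hits. Stain the beads for retained phosphatase. Then react the free peptides with active enzyme, stop timed samples with 1% trifluoroacetic acid, and list those that show dephosphorylated product by HPLC.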